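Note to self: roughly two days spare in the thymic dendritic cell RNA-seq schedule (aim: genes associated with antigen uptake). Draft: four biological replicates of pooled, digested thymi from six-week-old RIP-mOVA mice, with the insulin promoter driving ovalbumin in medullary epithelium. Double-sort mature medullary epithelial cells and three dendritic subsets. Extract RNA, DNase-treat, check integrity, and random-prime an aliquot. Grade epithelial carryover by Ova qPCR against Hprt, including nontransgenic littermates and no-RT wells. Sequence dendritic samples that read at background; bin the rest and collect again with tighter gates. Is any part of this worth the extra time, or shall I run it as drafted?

Every dendritic cell in these mice carries the transgene, so genomic DNA could mimic Ova message, but DNase and the no-RT wells cover that. Littermates reveal nonspecific amplification, and random priming only an aliquot leaves the sequencing material untouched. Warm digestion can induce stress genes, though subsets from the same pool at least share that exposure. It also leaves cell conjugates, which double sorting should reduce.

The epithelium, however, is both your contaminant and the material these dendritic cells eat. A correctly sorted cell that has recently engulfed an epithelial fragment may contain Ova RNA along with the protein. How much survives is uncertain, since engulfed RNA is degraded, but qPCR needs very little. A positive well could therefore mean either a stray epithelial cell or the uptake you want to study, and none of the controls separates them.

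That makes binning a possible biological selection. You could repeatedly reject the subset that captures the most antigen. Tighter gates could compound this by excluding dendritic cells that have acquired epithelial membrane or become more granular after feeding. The surviving samples would look reassuringly clean while being depleted of the cells most relevant to the question. What distinguishes the two explanations is where the epithelial material sits, and lysis destroys that information.

Spend the spare time on one pilot sort, splitting each dendritic fraction between the planned qPCR and a slide stained for keratin, CD11c and nuclei. Scan several thousand cells per fraction, since rare contaminants matter. If Ova-positive fractions contain intact epithelial cells or conjugates, improve dissociation and doublet exclusion before collecting the replicates. If they contain essentially only dendritic cells, particularly with internal keratin fragments, keep the gates and sequence regardless of Ova, treating epithelial transcripts as possible cargo. If every fraction is clean and reads at background, go ahead with the current gates. In each case, keep Ova as a recorded measurement and stop using it alone as grounds for throwing a sample away.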